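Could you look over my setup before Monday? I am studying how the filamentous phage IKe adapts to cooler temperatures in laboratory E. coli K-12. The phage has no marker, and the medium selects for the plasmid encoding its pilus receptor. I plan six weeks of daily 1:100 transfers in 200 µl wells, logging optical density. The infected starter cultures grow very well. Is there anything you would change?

Add a little uninfected ancestor at each transfer, and settle the amount with a pilot. IKe's relative M13 can drop out of most lines under dilution alone, even with the receptor plasmid selected and infection boosting growth. About 1% fresh cells can keep M13 going, probably through new infections, but I cannot promise that figure for IKe.

1. Set up replicate lines with, say, 0%, 0.1%, 1% and 10% added cells.
2. Grow the ancestor anew from the freezer for each day's transfer.
3. For 1%, use 2 µl of hundredfold-diluted ancestor, 2 µl of passaged culture and 196 µl of medium. Check densities, since the fraction is added cells divided by total cells.
4. Give uninfected controls matching additions.
5. After every fifth transfer and the last, spot 2 µl of each filtrate on ancestor in 0.7% top agar, and run phage PCR on negative lines. Your density logs cannot replace this, because vigorous growth can persist without phage.

Use the lowest fraction that retains IKe, and keep spotting throughout the main experiment.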